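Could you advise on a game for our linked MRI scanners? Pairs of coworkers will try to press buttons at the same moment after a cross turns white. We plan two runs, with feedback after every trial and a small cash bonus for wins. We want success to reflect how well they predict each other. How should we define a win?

Start by asking what else could produce the outcome you reward, since a score with two sources favours anyone well supplied with the wrong one. In ribosome studies, a compact protein chain can take up more label than an extended one and seem more exposed, because its labelling tops out higher, possibly through differences in shielding.

Your equivalent is the narrow spread of speeded reactions. The customary rule accepts response times (RTs) closer than (RT1 + RT2)/8, so coworkers who merely race can win, and you would credit them with prediction.

I'd tighten the margin smoothly at the fast end. Working in seconds, take A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT otherwise, and require |RT1 − RT2| < (A1 + A2)/8. Allow 5 s for planning and a 6 s timeout. Explain that fast responding makes the task harder, but don't share the formula or breakpoint. Evidence from different labs is mixed, so pilot instructed racers against coordinating pairs, and tighten further if they win equally often.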